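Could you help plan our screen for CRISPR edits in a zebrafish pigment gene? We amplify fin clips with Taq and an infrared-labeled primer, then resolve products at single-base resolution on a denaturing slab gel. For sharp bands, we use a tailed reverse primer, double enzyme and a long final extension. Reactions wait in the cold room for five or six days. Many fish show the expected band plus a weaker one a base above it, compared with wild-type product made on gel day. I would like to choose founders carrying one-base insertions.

Your samples waited for days with active Taq, while your wild-type control was fresh. Even at 4°C, Taq can put a second untemplated base on an A-tailed fragment, and on any sizing platform that looks like a one-base insertion. In a susceptible assay, your delay could give a band roughly a quarter as strong as the main one. Your primer tail, extra enzyme and long extension all favor it.

1. Hold off choosing founders. Repeat the PCR from the candidates' DNA, with uninjected fish on the same plate. The old reactions cannot be rescued, because denaturing leaves the added base attached.
2. Load a portion as soon as cycling finishes. At the same time, mix a reserve portion with three volumes of formamide. Immediate freezing at −20°C or about 3 mM EDTA also works. This change matters most.
3. Leave some wild-type product untreated in the cold room for six days, then run it beside its stabilized counterpart and fresh product. The evidence for this effect comes from a narrow range of STR assays, so your amplicon needs its own check.
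4. Using unsaturated band intensities, calculate upper/(expected + upper) for each lane. Growth only in untreated wild type implicates the enzyme. Check band positions as well, since complete conversion would make an unedited fish look homozygous for an insertion.
5. If the control shifts, cut enzyme and final extension to the least that eliminates the band one base short. Try the unlabeled primer without its tail, and establish the new wild-type size. A 5′ G or A tends to favor the extra addition more than C or T, although this is only a guide.
6. Shortlist fish whose upper band appears in fresh product while matched controls lack it. Confirm their edits by sequencing, which will place a real insertion at the cut site.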